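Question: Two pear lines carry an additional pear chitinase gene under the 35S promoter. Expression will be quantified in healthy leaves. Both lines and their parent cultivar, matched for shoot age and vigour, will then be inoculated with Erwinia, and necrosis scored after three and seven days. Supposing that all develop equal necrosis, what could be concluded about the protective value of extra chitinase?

Model answer: Shoot vigour affects susceptibility, but matching removes that objection. The weakness is that the manipulation is confirmed before a disturbance and relied upon during it. Disease can alter both synthesis and turnover, in controls as well as engineered plants. If the lines lose their chitinase advantage in diseased shoots, a useful protein could be wrongly judged ineffective.

So far, one could conclude only that these lines are unprotected. Output from 35S can decline in Erwinia-infected pear. In Pseudomonas-infiltrated leaves it may decrease, remain level or increase, with unexplained differences among labs, so loss from this construct is a suspicion to test. Induction of the native gene could also close the gap.

Sample inoculated tissue on days three and seven, with untreated and time-matched mock controls for every genotype. Assay total chitinase transcript and protein using infection-stable references. Calculate infected over mock for each line, then infected line over infected parent, and judge extra chitinase only where that second ratio confirms extra protein.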